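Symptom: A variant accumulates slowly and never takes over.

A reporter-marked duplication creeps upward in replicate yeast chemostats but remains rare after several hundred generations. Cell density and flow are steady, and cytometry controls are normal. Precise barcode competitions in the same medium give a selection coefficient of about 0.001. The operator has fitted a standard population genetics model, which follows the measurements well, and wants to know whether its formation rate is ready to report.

Diagnosis: Slow accumulation is expected with such a small advantage, and the usual Wright–Fisher analysis is suitable.

Chemostat rates do need special handling when selection is strong. Around s = 0.1, Wright–Fisher can fit well and recover s while exaggerating the formation rate about three- to fivefold. That case calls for an explicit chemostat model or a calibration against one. Here s is a hundred times smaller, and at that strength the two models perform comparably. No correction is needed.

Action: Complete the ordinary analysis.

1. Match the model's effective population size to the vessel, working from culture volume and steady-state cell density.

2. Convert elapsed time t to generations as tD/ln(2), where D is the dilution rate. Use the same starting point as the experimental record.

3. Include the ancestor, the duplication and other beneficial mutants. In each generation, apply mutation, weight each genotype by its fitness, and draw the next population by multinomial sampling.

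4. Fit each replicate on its own, with broad log-uniform priors for the rate and s. If you use a neural posterior estimator, train it on 10,000–100,000 simulations and verify that an independent set gives the same result.

5. Overlay posterior simulations on the measurements, and check that the interval for s is compatible with the barcode value. A shallow curve may constrain s only loosely.

6. Change the assumed rate and effect of competing mutations, and note any resulting shift.

7. Report the fitted rate and its credible interval unchanged, stating the model used. Dividing by four here would introduce an underestimate.

When to revisit: Evidence on selection strengths between 0.001 and 0.1 is lacking. If a later variant has a substantially larger advantage, fit chemostat simulations with known parameters and compare the recovered rate with the true one before reusing this procedure.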